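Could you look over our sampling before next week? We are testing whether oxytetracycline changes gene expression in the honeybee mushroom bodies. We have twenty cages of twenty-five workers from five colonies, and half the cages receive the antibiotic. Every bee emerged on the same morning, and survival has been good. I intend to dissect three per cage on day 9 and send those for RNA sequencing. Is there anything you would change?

Collect more bees, and determine which are nurse-like or forager-like before choosing your sixty. Both kinds occur by day 9, and their mushroom body expression differs enough to hide or imitate an antibiotic effect.

Profile each abdomen's cuticular hydrocarbons by gas chromatography–mass spectrometry, using nurses and pollen foragers from your hives to label the clusters. Confirm that forager-like bees weigh less and have smaller hypopharyngeal glands. Then match states between treatments and add state to your model. Should the antibiotic alter state frequencies, choose randomly and present results with and without adjustment.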